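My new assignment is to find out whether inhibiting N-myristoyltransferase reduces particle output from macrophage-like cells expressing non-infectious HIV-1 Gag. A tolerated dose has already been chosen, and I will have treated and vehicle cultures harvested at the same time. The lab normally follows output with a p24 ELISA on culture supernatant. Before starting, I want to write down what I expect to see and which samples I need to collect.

I should expect fewer particles but possibly more p24, perhaps threefold more, although that estimate rests on one engineered line. Unassembled Gag seems to leave cells as soluble antigen, which ELISA also detects. I therefore need two measurements from each cleared supernatant. One aliquot goes to ELISA, labeled "total supernatant p24". The remainder goes through 20% sucrose at 120,000 g for an hour at 4°C, and I blot equal proportions of the pellets. I will check cellular Gag, divide each readout by vehicle, and judge particle output from pelleted Gag.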